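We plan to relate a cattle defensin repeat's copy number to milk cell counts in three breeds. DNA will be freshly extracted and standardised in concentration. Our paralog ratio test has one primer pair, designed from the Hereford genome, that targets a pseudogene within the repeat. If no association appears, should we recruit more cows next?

Uneven DNA input is the usual worry, but yours will be standardised.

I'd look at your reliance on one way of detecting a variable sequence. Poorly recovered versions stay scarce however much data you gather. Assemblies built from short reads can omit whole gene clusters in GC-rich bacteria despite deep coverage, possibly through library bias.

Here, a pseudogene copy that differs from Hereford under a primer might never amplify. In humans this yields repeatable integers one too low. It is only a suspicion in cattle, but it could blur an association or imitate a breed difference.

Before recruiting, retype animals from every breed, including cleanly called ones, with two more ratio tests in functional genes, using separate primer sites and references. Dropout should appear as a subset reading one lower in the original assay. Until the markers agree, record a three as “3 detected, 4 not excluded”.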